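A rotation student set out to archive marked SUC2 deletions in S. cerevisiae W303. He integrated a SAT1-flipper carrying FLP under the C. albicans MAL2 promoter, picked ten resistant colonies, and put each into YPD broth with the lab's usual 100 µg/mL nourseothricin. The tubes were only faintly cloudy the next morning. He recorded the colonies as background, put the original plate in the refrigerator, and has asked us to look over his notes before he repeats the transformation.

Correct S. cerevisiae transformants carrying this MAL2-driven cassette grow poorly in liquid nourseothricin medium, even though they can be propagated on selective agar. His thin cultures therefore cannot tell him whether the colonies were background. He should return to the refrigerated plate and keep the clones on agar for as long as the marker is needed.

Glucose does not fully silence this promoter in S. cerevisiae. FLP probably keeps removing the resistance gene, although that explanation has not been tested. Plain broth is a poor substitute because cells that lose the cassette can multiply in it.

I recommend the following recovery.

1. Streak the original colonies on YPD agar containing 10 or 75 µg/mL nourseothricin, beside the untransformed parent. Continue with a concentration that blocks the parent and lets transformants thrive. The 100 µg/mL used for natMX should not be assumed to suit this marker.
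2. Allow two to three days at 28–30 °C for colonies to form.
3. Spread one colony from each clone into a square about 2 cm across on a new selective plate, and incubate for another day or two.
4. Scrape some cells into water for DNA extraction and some into 15% glycerol for the −80 °C archive. Make extra squares if he needs more material.
5. Test both cassette junctions by PCR. A mixture would also pass, so run primers flanking the cassette to look for the shorter product left by excision.
6. Estimate retention by spreading equal volumes of one diluted suspension on selective and plain YPD. Divide the selective colony count by the plain count.
7. Revive the archived clones on selective plates.

The broth effect is a qualitative observation in W303, with no established size or dose dependence, and the patch timings are only practical guides. He needs a new transformation only if restreaking and PCR yield no correct clone.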